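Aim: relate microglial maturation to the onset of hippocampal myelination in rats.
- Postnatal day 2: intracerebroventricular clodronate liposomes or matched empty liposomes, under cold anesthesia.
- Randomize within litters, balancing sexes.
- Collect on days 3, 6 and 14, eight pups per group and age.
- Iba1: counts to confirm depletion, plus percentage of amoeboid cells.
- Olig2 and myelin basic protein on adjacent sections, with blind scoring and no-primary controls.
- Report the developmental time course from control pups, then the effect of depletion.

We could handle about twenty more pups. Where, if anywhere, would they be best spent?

Two groups at three ages with eight pups each comes to 48 animals. Another twenty spread evenly would bring each group to about eleven and shrink the standard errors by roughly 15%, which is a modest return. A fourth age near day 10 would cost sixteen and is more tempting, since hippocampal myelin basic protein will be scarce on days 3 and 6. First, though, I want to know whether the existing groups support both promised results.

A day 2 rat brain weighs about a third of a gram and holds perhaps a few hundred thousand microglia. A couple of microlitres of a typical liposome suspension carries tens of micrograms of lipid, or many millions of particles. Even with uneven spread, the phagocytes near the ventricle meet a large excess of material to engulf, and the hippocampus borders that ventricle. The first collections come one and four days later, while responses to a needle wound and a phagocytic load can last for days.

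That matters because reactive microglia round up, and amoeboid shape is also the measure of immaturity here. A decline in amoeboid cells from day 3 to day 14 in the controls could reflect maturation, recovery from injection, or both. I cannot tell how large the disturbance will be, and neither can this design, because every pup is injected.

Empty liposomes remain the right comparison for the effect of clodronate. Randomizing within litters and balancing sexes handles those sources of variation, while blind scoring and no-primary sections cover observer bias and nonspecific secondary staining. None of these shows what an undisturbed hippocampus looks like, and an added age would inherit the same gap.

I would spend eighteen pups on uninjected, unanesthetized littermates, six each on days 3, 6 and 14, balanced for sex and processed alongside the rest. If they track the empty-liposome pups closely, the planned time course stands with direct support. If they differ, describe normal development from the untouched animals and use the empty-liposome group only to judge depletion.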